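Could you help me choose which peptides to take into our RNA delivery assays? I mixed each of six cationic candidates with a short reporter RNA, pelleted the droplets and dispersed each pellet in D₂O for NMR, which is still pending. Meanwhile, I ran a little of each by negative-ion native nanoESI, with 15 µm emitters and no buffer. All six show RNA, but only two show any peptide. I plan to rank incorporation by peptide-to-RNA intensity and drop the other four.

Keep all six for now. In negative mode, D₂O can make an abundant peptide undetectable while RNA sprays normally, most likely because sodium adducts divide the peptide's signal among many peaks. Your ranking could simply reflect that.

First, remake the pellets and disperse equal portions in H₂O and D₂O. Hold concentration and emitter size fixed, and collect replicate spectra in both polarities without retuning. For each component, calculate the tallest peak's signal-to-noise in H₂O divided by its value in D₂O. A peptide that loses far more in negative mode and gains sodium adducts is being suppressed by the solvent.

Next, revisit your existing samples with emitters near 1 µm. Ammonium acetate or in-source activation can help too, although activation may separate complexes and recovery will be incomplete.

Finally, rank the candidates by peptide-to-RNA ratios from quantitative NMR of fully dissolved pellets. Even H₂O intensities are unsuitable, because peptide can mask RNA there. The effect is documented for very few mixtures, so rely on your own controls and apply no correction factor.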